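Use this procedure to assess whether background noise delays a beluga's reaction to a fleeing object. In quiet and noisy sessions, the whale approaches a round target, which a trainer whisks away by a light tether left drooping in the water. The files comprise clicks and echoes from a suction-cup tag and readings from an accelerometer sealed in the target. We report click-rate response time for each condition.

1. Plot successive clicks' echo envelopes side by side as range against time, because this echogram shows what the whale could perceive.

2. Find the sharp V where the target stops nearing and begins receding, and time responses from its apex. Discard unclear turns, which cannot be timed reliably.

3. Use the accelerometer to grade pull strength. Its onset includes tether tightening and target rotation, which scarcely alter echoes and can add around 100 ms, potentially doubling the answer.

4. Check that lead on our equipment, since it depends on the rig.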